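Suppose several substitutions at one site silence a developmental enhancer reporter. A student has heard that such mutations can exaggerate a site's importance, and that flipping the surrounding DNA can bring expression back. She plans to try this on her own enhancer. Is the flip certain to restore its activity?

1. Can she count on rescue?

No. Substitutions can silence an enhancer that survives losing the region, but inversion's success at one mouse limb enhancer site may not extend to hers.

2. What would rescue mean?

Provided the unmutated inversion works, silencing depends on arrangement, most likely through the damaged segment disabling the rest. Before rejecting activation, she should check for an opposing repressor by mutating neighbors alone and with her substitution.

3. What comes first?

She should compare a regional deletion with her substitutions and wild type, and build inversions only if deletion spares expression.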